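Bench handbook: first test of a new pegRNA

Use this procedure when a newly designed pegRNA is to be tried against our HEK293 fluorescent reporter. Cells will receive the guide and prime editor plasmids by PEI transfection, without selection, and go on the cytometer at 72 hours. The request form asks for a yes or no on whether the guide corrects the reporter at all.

Only a yes or no is required. The edited fraction in unselected HEK293 cultures falls after 72 hours, especially with PEI, which matters when predicting a later harvest. It cannot undo evidence that editing occurred.

1. Transfect replicate wells with editor plus guide, alongside editor-only wells, which establish background fluorescence.
2. Read both sets at 72 hours with the same gate, so that their signals are comparable.
3. If the guided wells are clearly above the unguided control, record the pegRNA as active and close the request.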